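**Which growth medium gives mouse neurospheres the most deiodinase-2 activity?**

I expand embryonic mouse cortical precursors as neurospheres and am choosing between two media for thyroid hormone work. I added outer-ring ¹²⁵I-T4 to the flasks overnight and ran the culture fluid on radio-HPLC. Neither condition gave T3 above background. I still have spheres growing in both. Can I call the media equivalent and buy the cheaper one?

Assay sonicated spheres before deciding. Culture fluid reveals only T3 that escapes the cells intact. Precursor-rich cerebral organoids can test negative this way despite active enzyme, possibly through retention or breakdown by deiodinase-3. Whether mouse neurospheres do likewise is uncertain, and a sonicate lets you check.

As a pilot, wash age-matched pools in cold PBS and sonicate on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. Remove a protein sample, then add dithiothreitol to 20 mM. Prepare 200 µL reactions containing 50–100 µg protein, 1–2 nM T4, and about 100,000 cpm freshly LH-20-purified tracer. Include 10 nM unlabeled T3 to shield the product from deiodinase-3.

After 1–3 hours at 37°C, extract everything with two volumes of cold methanol. Spin, dilute the supernatant with 20 mM ammonium acetate, and run your HPLC alongside tissue-free blanks.

Enzyme capacity equals 2 × blank-corrected T3 fraction × pmol T4 ÷ (mg protein × hours). Compare your media at identical T4, within the linear range and below 20% consumption.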